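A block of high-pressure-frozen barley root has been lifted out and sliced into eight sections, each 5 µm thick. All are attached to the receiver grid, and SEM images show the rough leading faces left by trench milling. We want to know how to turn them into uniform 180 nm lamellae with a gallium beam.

Even thinning requires a continuous front coating, which requires a smooth face. Polishing should supply that, but the beam enters through a freshly cut top, whose irregularities probably print downward as grooves. Lowering the current leaves that surface just as bare.

It follows that the top needs protection first. Deposit organometallic platinum on it for about 20 seconds, polish the face through this cap at 1 nA, and coat the face for about 60 seconds before thinning.

Laboratories report mixed outcomes, so verify by cryo-TEM that your platinum band has no voids.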